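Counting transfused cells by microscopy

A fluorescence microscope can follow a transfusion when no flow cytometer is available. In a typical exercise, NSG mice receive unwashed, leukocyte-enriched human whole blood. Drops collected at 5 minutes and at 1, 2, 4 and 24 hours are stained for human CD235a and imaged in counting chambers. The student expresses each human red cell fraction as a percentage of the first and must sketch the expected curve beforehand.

The sketch should rise from 100% over the first 2–4 hours and fall to very little by 24 hours. A steady decline would be reasonable if the first drop represented the entire dose. Human cells, however, begin leaving the circulation within minutes, and with this product the 5-minute sample lies in a trough. Their apparent return then lifts later counts above the reference. No opening dip belongs on the graph, since it occurred before the first sample. The evidence is limited and the mechanism inferred, so leave the peak's height unspecified.

To measure the fraction actually circulating, add about 20 µl of washed fluorescent mouse red cells to each dose. Image the mixture before injection, count both populations in every later sample, and calculate:

Recovery = (human cells ÷ tracer cells in blood) ÷ (human cells ÷ tracer cells injected).

Present recovery beside the raw and normalized fractions. A pilot sampled closely from 1 minute will locate the trough, and a steady tracer fraction during the rise argues against sampling error.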